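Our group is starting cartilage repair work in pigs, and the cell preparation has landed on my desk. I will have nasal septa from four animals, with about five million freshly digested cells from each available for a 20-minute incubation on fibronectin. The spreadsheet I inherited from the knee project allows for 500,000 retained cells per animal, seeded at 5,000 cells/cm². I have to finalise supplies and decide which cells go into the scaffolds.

I should measure attachment on the first digest and have enough flasks for a much larger yield. In human septal digests, about half the cells can bind, whereas the spreadsheet assumes the articular tenth. That doesn't establish a rate for pigs, and even human results vary among laboratories, so I need my own number.

As a provisional ceiling, I'll use 70%. That means 3.5 million cells ÷ 5,000, or 700 cm², which is four T175s. I'll subtract the cells in the supernatant and washes from the input, then confirm by microscopy because losses exaggerate yield.

I also need flasks for unattached and unsorted cells. With human tissue, all three end up similar in growth and standard stem cell markers, and selection has shown no matrix benefit over unsorted cells. I'll therefore compare passage-matched populations from each pig for matrix in three-dimensional culture. I'll add collagens I and II and bone, fat and cartilage differentiation, where the human evidence conflicts. Unsorted cells go into the scaffolds unless selection proves better.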